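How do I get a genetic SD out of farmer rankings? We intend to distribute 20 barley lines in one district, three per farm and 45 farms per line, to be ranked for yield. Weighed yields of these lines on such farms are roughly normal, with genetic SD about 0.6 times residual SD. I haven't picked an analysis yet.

Best answer: Recovering a spread from wins and losses depends on underdogs sometimes winning. Where they almost never do, the top and bottom entries get huge variances, weighting sidelines them, and the SD comes out low. That becomes a problem with limited replication and a genetic SD around twice residual SD or more.

Your ratio is 0.6, and since it comes from weighing, it can't itself be a product of that bias. Upsets will be plentiful, and 45 farms exceeds the 30 or so that generally suffice.

Use the standard two stages. Fit a Thurstonian model with residual variance one and a reference mean of zero, and convert its covariances to quasi-variances q. Then fit random line effects by REML with weights 1/q. The square root of the line variance is your answer, in residual SD units.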